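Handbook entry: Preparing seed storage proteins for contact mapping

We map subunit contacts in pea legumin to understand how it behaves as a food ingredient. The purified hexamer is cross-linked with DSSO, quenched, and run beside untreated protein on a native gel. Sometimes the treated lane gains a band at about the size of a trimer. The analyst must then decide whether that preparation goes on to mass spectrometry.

Most people would remake the batch, but DSSO can leave weakly associated halves together in solution while allowing electrophoresis to separate them. How often this happens is unknown, so test first.

1. Run treated and untreated legumin at similar concentrations, in physiological buffer, through one size-exclusion column resolving trimers, hexamers and dodecamers. This tests assembly in solution.
2. Digest the peak matching the control, because it remains hexameric. Scarce links between trimers may simply reflect a small or lysine-free contact.
3. Discard only if too little well-resolved hexamer is recoverable, since dissociation can be real.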